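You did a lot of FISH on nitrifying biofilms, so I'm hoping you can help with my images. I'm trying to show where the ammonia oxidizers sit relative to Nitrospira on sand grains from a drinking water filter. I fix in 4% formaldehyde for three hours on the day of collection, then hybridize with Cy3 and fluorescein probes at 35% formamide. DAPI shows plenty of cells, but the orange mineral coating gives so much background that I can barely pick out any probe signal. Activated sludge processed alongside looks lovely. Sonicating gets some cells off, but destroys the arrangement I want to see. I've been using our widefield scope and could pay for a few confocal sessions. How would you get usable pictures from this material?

I'd move to far-red labels and pay for the confocal. Your sludge suggests the protocol works, and optical sectioning removes much of the glare from the coating. Drop fluorescein, since background is usually worst in the green. Put Cy5 or Alexa 647 on the ammonia oxidizers, usually the scarcer group, and Cy3 on Nitrospira, ideally with both probes double labelled.

Hybridize whole grains in tubes without vortexing, then mount them in antifade in a coverslip-bottomed dish. Use a 40x or 63x water immersion objective, sequential channels, narrow detection windows and 0.5 to 1 µm steps. Add a reflection channel to show the mineral surface, and search the crevices, where biofilm survives backwashing.

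Bring unprobed grains, nonsense probe controls and grains with a general bacterial probe to the first session. Glowing unprobed grains mean autofluorescence or reflected light, which spectral unmixing or moving detection further from the laser line can reduce. Extra background with the nonsense probe means adsorption, so prehybridize with about 1% blocking reagent. Also hybridize some sonicated cells beforehand. If those are dim even with the general probe, low ribosome content is likely, and I'd use CARD-FISH, with lysozyme treatment and peroxidase inactivation between probes. Include a tyramide-only control and embed in agarose first, since manganese oxides make peroxide fizz and can lift biofilm.

If the coating still overwhelms the signal, try dissolving the iron from fixed, agarose-embedded grains with 0.2 M ammonium oxalate at pH 3 in the dark. Compare DAPI images before and after, because the coating may be what supports the cells. For cells deep inside it, cryosection gently detached, embedded coating flakes at 10 to 20 µm, avoiding the quartz core.

Check that 35% formamide suits each probe, and hybridize the more stringent first if they differ. Comammox Nitrospira often dominate these filters and standard Nitrospira probes detect them too, so finding few conventional ammonia oxidizers may be real. An amoA qPCR covering comammox and archaea would tell you before you book.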